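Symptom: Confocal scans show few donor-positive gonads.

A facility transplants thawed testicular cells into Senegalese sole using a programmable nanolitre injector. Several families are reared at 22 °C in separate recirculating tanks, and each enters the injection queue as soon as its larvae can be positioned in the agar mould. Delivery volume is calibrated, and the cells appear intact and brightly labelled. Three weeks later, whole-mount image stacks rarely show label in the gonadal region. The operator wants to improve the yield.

Incorporation counts in sole depend strongly on the recipient's developmental stage at injection, whichever instrument delivers or detects the cells. Expect around a quarter of larvae to be positive when injected at the start of metamorphosis, but only about a tenth or fewer when injected well before it or near its end. A queue that takes the youngest manageable fish misses this period even when delivery is perfect.

To correct the schedule, stage each family daily as it approaches ten days after hatching. Admit larvae when they measure about 5.2 mm and are just beginning to metamorphose. Keep those whose eye has started to move, and exclude any that have fully settled. Allow longer if a tank runs cool, and thaw cells only once a family qualifies.

Leave injector and imaging settings unchanged while checking the correction. At three weeks, compare the proportion of scanned larvae with gonadal label against earlier runs, using uninjected siblings to judge autofluorescence. The precise optimum is not well established, so test a day or two on either side if material allows.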